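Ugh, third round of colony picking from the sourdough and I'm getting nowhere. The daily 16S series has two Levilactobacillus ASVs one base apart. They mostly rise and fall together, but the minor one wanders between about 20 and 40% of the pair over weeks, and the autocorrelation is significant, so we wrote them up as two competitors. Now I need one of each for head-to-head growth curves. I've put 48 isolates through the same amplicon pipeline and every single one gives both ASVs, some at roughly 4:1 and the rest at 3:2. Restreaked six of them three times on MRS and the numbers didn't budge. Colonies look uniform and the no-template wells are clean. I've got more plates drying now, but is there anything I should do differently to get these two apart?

Stop picking, because both ASVs almost certainly sit in the same genome. Levilactobacillus typically has about five 16S copies, so 4:1 and 3:2 suggest two strains carrying one and two variant copies. Their turnover would explain your 20 to 40% range and the autocorrelation, even with both ASVs in every cell. You probably have both strains already.

- Take three isolates from each ratio class and compare them by rep-PCR.
- Sequence one of each with long reads, since short reads collapse the operons. Search each genome for both ASVs to confirm copy numbers.
- Compete those two, tracking them by qPCR on strain-specific genes.
- Revise the write-up, as the ASVs themselves aren't the competitors. If the copy numbers hold, 20% minor ASV means all 4:1 strain, 30% an even mix and 40% all 3:2 strain.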